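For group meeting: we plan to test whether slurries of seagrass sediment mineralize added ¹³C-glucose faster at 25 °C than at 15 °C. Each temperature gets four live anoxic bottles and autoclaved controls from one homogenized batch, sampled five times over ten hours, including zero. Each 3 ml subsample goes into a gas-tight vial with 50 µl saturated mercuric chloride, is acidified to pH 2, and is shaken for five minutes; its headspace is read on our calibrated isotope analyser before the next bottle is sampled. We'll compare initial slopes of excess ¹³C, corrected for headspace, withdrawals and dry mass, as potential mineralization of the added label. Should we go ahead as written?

Anoxic seagrass sediment is likely to contain sulfide, so I first wonder whether the mercury will stop activity. Fifty microlitres of saturated solution supplies roughly 13 micromoles, and sulfide and organic matter can bind much of that. This would matter for stored samples, but you acidify to pH 2 and read within minutes, leaving little opportunity for further metabolism.

Acid can also release hydrogen sulfide, which interferes with some optical isotope analysers. Here the mercury helps, because it can capture up to about 4 millimolar sulfide in your subsample as a solid that stays insoluble at that pH. Very sulfidic material could exceed this, but nothing you describe establishes that, and a similar starting sulfide pool in every bottle should mainly produce an offset against a growing tracer signal.

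What about carbonate? It could consume acid and dilute the label with unlabelled carbon dioxide. However, you specify a final pH, at which essentially all dissolved inorganic carbon is carbon dioxide, and calculating the amount of excess ¹³C accounts for dilution. The single homogenized batch gives both temperatures the same background, while shaking and the headspace correction deal with partitioning.

Glucose might be used quickly, and some label will remain in biomass or fermentation products. Five time points should reveal substantial curvature, and you claim only initial potential mineralization of the added label, so incomplete conversion doesn't undermine the comparison. The autoclaved controls and zero samples cover abiotic release and starting signal, and four bottles per temperature support a conclusion about this batch.

I'm reasonably sure the slopes will answer your question, and I'd tell the group you are going ahead as written.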